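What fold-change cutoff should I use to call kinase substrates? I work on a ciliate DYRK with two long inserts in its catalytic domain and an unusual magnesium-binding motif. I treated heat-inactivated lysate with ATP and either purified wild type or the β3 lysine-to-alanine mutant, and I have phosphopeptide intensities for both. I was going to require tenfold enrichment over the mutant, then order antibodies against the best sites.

Best answer: Measure your control's activity before setting a cutoff. In a divergent DYRK, the lysine mutant can keep about half of wild-type activity. Real substrates would then show only about twofold enrichment, and your filter would discard them. Evidence for such tolerance is narrow, so check your own enzyme.

Purify the lysine mutant alongside an activation-loop tyrosine-to-phenylalanine mutant, a catalytic-aspartate mutant and substitutions at any atypical loop residues. Make a mock purification too. Find a generic substrate that wild type accepts, run a time course, and compare equal enzyme amounts within the linear period. Replicate enough to resolve a twofold difference, and calculate:

Percentage activity = 100 × (mutant − mock) / (wild type − mock).

If the lysine mutant is near background, your existing comparison is usable. Otherwise, treat the current ranking as provisional and repeat the screen against a well-behaved mutant that is near background before buying antibodies. A dominant-negative phenotype would not let you skip this, because a half-active kinase can interfere strongly in cells.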